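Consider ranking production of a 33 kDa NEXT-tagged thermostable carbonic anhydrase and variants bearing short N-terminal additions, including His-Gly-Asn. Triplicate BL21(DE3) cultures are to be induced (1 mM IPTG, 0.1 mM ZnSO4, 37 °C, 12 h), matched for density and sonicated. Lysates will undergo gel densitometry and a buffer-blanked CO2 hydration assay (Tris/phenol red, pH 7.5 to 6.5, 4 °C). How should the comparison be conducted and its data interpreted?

Lysate activity reflects both the amount of enzyme and its activity per molecule, so could His-Gly-Asn distort the ranking by changing catalysis? It would have to affect the folded catalytic domain, yet these three residues sit at the far end of a flexible solubility tag, making a substantial effect unlikely. Densitometry also measures the amount independently of catalysis, and adding roughly 0.3 kDa to a 33 kDa protein will barely change its staining.

Load equal cell equivalents, keep the bands within the linear staining range, and express each band near 33 kDa relative to the parent on the same gel. Assay equal lysate volumes at 4 °C, diluted so that activity is proportional to the amount added. Calculate Wilbur-Anderson units as (t0 − t)/t, where t0 and t are the times for the buffer blank and sample to fall from pH 7.5 to 6.5. Report the mean and standard deviation of the three cultures.

Rank the variants by band intensity, and read a matching rise in activity as greater production of functional enzyme.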